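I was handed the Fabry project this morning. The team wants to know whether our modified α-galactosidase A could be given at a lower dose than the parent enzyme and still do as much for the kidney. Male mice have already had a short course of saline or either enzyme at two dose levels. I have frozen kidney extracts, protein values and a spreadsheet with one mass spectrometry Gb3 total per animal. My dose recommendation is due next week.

My first impulse is to pick the lowest dose whose total matches the parent's. But what is in that total? Around half of kidney Gb3 should be mono- or di-hydroxylated, and infused enzyme barely lowers those forms. Suppose one dose left 30% of the responsive half and another left 10%. I would see 65% and 55%, and might cut the dose despite tripling the responsive lipid left behind. The recommendation has to rest on non-hydroxylated Gb3.

That means I need individual species, about C16 to C26, saturated and unsaturated, in all three classes. I'll build from plain d18:1/16:0 at neutral mass 1023.67, adding 15.9949 Da per extra hydroxyl. If the raw files lack coverage, I'll rerun at high resolution for protonated ions, m/z 750–1600, within 2 ppm. If they used sodium adducts, I must watch for potassium adducts just 0.021 Da from the hydroxylated peaks.

Before looking at group differences, I'll lock the list and structural assignments using saline and treated pools. Then I'll scale each species to internal standard and protein and make three sums per animal.

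For each candidate dose against the parent, I'll take the difference in mean log non-hydroxylated Gb3 and exponentiate it and its confidence limits. Beside that ratio goes 100 × treated/saline for each class and the total, so nobody thinks these kidneys are empty.

What could undo this? The pattern has thin support, and the gain in discrimination is only calculated. I'll check that our hydroxylated sums really sit near saline, since a drop would be news, and try sorting by chain length and unsaturation too. I also want wild-type kidney. If both enzymes reach its level, I'll ask for lower doses before ranking them. I won't blame leftover lipid on delivery when slow hydrolysis is also possible, or carry the conclusion to females, chronic dosing or patients unverified.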